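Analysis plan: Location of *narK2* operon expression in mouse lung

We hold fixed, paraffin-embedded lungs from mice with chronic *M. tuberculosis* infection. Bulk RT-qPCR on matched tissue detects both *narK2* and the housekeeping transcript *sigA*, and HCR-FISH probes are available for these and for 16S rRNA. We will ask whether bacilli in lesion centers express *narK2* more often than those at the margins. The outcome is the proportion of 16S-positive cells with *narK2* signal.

**Main risk.** A negative cell is informative only if probes could enter it. Standard lysozyme and achromopeptidase digestion largely spares the capsule and mycolic acids. Cells could thus join the denominator through abundant rRNA while their mRNA goes unseen. We will therefore dismantle the envelope starting at its surface.

**Reagents.** The mycolate esterases, *M. smegmatis* trehalose dimycolate hydrolase and phage lysin B, will be made in *E. coli*, nickel-purified, dialyzed and kept at −80°C. Rehydrated 5 µm sections will receive 100 µL treatments containing 200 U SUPERase·In, in a humid chamber at 37°C unless specified.

| Order | Treatment | Minutes |
|---|---|---|
| 1 | 1 µg/mL amylase, 1:1000 pullulanase in 20 mM sodium acetate, pH 5 | 60 |
| 2 | 1% SDS in PBS, room temperature | 15 |
| 3 | 10 µg/mL proteinase K in 10 mM Tris, pH 7 | 10 |
| 4 | 30 U achromopeptidase in 10 mM Tris, pH 8.5 | 40 |
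| 5 | 0.2 M HCl | 2.5 |
| 6 | 1 mg/mL hydrolase, 1.5 mg/mL lysin B in 50 mM Tris, pH 8, 100 mM NaCl, 25 mM MgCl₂ | 120 |
| 7 | 10 mg/mL lysozyme in Tris-EDTA, pH 7 | 60 |
| 8 | Tris-EDTA, 95°C | 15 |

Water added every 5 minutes will cool slides to 45°C over 20 minutes. A 10-minute room-temperature water soak and two 2-minute washes in PBS with 0.1% Tween-20 will follow. We will omit postfixation and prehybridize for 10 minutes in hybridization buffer containing 0.1 mg/mL salmon sperm DNA.

**Validation.** Outcomes across laboratories are inconsistent, and the need for each step is unproven. We will image 16S after retrieval alone in non-hardening mountant, remove the coverslip, treat, reprobe and reimage the same fields at identical settings. Bacilli should become brighter and more numerous than with mock treatment. Because this cannot establish mRNA sensitivity, we will also require detectable *sigA* in both regions.

**Comparison.** Once validated, center and margin proportions will be compared within each mouse.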